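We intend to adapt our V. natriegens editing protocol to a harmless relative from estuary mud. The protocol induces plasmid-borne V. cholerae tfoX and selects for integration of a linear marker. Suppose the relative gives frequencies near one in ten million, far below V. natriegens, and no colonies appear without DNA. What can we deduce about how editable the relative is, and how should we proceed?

Start with what produces a colony. A cell must become competent, take up the donor and recombine it. With R resistant colonies and N viable cells, both corrected for dilution and plated volume, the frequency is f = R/N.

Competence requires both TfoX and QstR, but the protocol supplies only TfoX directly. Thus f measures what the strain achieves with whatever QstR it makes itself. A small, nonzero f shows that the pathway works, while leaving open whether QstR limits it.

To find out, supply QstR too and calculate G = f(tfoX-qstR)/f(tfoX). G can exceed 100, although the evidence covers too few strains to predict its value here.

1. Prepare the relative with each IPTG-inducible construct, using pCS32 for co-expression. Both need tfoX, as qstR alone yields very few transformants.
2. Grow independent cultures at 30°C in LB plus 200 mM NaCl, 23.14 mM MgCl2 and 4.2 mM KCl, starting with 100 μM IPTG.
3. Transform in 28 g/liter Instant Ocean with 300 ng linear donor, trying 3 kb arms. Include no-DNA and V. natriegens controls.
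4. Calculate both frequencies. Record any zero as below detection, and do not divide by it.

Two high frequencies mean that tfoX suffices. Two blank results call for measuring competence transcripts with and without induction.

Two low frequencies make quorum sensing the next question. Cure the plasmid from a copy of the strain, introduce PluxCDABE-gfp, dilute 1:5,000 and shake overnight at 30°C. Compare GFP/OD600 with a quorum-proficient strain. If the signal is low and the LuxR-type regulator is intact, delete luxO and continue inducing tfoX. A normal signal predicts no benefit from deletion.

A large G means that the original protocol understated this relative's capacity, so write co-expression into the adapted version.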